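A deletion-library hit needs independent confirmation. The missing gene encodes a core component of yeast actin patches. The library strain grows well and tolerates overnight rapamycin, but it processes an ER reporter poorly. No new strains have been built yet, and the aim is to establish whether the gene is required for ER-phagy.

The usual approach is to remake the deletion and repeat the overnight assay, which assumes that the remake will be equally healthy. Unexpected vigor often reflects suppressors selected during passaging. Fresh end3Δ cells die extensively over 16 hours in rapamycin, and other severe patch defects are also poorly tolerated. Bigger cultures cannot help, since death itself distorts reporter processing.

Spot the library strain, parent and new knockouts at permissive and high temperatures. Suspect suppression if only the new knockouts are temperature sensitive. The evidence for death is qualitative, so measure their viability early and late in treatment.

Plan to remove the function acutely. Treat a degron strain with 250 µM auxin, or inhibit Arp2/3 with 250 µM CK-666, for 90 minutes. Confirm the effect, then add 200 ng/mL rapamycin. Acute inhibition can also kill overnight, so score the percentage of Atg11 puncta bearing Atg40 at zero and three hours. Expect roughly a tripling in vehicle and degron-free controls, and a smaller rise with a defect. Measure degradation separately in milder mutants, and check bulk autophagy.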